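An unchanged count of root branches might suggest that a chemical does nothing to branching. But when Arabidopsis seedlings are moved onto fluridone, existing root branches more and subsequent growth branches less. Marking the tip at transfer lets the zones be scored separately. Whenever parts respond differently, their sum can hide what happens in each.

**Exercise**

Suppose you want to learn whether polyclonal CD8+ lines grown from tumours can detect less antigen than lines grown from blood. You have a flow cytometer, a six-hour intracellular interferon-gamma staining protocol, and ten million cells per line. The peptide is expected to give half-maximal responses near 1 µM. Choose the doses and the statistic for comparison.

**Solution**

The percentage of stained cells is a sum, like the branch count, with sensitive and ordinary clones in place of the two zones. The match is imperfect: these groups dilute one another without cancelling, and no pen mark divides them. Low peptide doses must do the dividing, because mainly sensitive cells respond there.

The customary statistic, the half-maximal concentration, tracks the commonest responders. It could make the two sources look alike even if tumour lines held a far more sensitive minority. This is a suspicion carried over from ELISPOT, and a low-dose tail in the raw cytometry curves would support it.

Run half-log steps from 10 µM to 10 nM, then tenfold steps to 10 pM, going lower if pilot lines stay positive. Include several unstimulated samples, and acquire enough events to resolve a few percent of the top response. Compare the lowest concentration giving twice background, requiring the doses above it to be positive too. Finally, check that backgrounds agree and replot each curve as a fraction of its maximum, so that more responders aren't mistaken for more sensitive ones.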